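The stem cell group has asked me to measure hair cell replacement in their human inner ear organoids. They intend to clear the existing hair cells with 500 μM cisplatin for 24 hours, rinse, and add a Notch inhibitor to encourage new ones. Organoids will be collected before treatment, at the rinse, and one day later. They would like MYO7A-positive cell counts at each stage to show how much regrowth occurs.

Before measuring replacement, I have to establish that anything was removed. In newborn mouse cochlear cultures, this regimen can make MYO7A almost vanish from intact cells, apparently by blocking translation, and the signal is nearly normal a day after rinsing. The same behavior here would look exactly like the regrowth they hope for. I don't know whether organoids respond that way, so I'll test it.

At every stage I'll identify hair cells in confocal stacks by a phalloidin-stained bundle or cuticular plate and an associated intact nucleus, with no minimum MYO7A brightness. Cells with cleaved caspase-3 or fragmented nuclei will be tallied as dying, using resliced views to separate them from their neighbors. I'll compare structural and marker counts per area of matched sensory epithelium, starting with untreated organoids to verify agreement.

The essential extra group gets cisplatin followed by 24 hours without the Notch inhibitor. If MYO7A counts fall and rebound while structural counts stay level, existing cells have regained their marker, and the group needs a different lesion before studying regeneration.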